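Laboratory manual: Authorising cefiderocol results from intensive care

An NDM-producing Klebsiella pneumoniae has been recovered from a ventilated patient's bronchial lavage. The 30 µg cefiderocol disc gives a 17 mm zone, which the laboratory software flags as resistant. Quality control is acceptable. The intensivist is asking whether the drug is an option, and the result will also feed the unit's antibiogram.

1. Change the result to pending and tell the intensivist. NDM producers often look falsely resistant by disc, even below the area of technical uncertainty.
2. Confirm this and every resistant or uncertain zone by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, because cefiderocol uptake depends on iron availability.
3. Report a minimum inhibitory concentration of ≤2 mg/L as susceptible and anything higher as resistant, following current breakpoints. Enter only that category in the antibiogram, since unconfirmed zones inflate resistance.
4. Log both results to check local disc performance, because evidence across brands is limited.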